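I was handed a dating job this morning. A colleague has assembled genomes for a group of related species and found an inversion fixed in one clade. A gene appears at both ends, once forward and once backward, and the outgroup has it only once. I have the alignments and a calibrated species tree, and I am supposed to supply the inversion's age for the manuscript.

Two different histories leave opposed copies at an inversion's ends. Staggered breaks can create them during the inversion, or the inversion can split a tandem pair that has already been diverging for ages. I am tempted by the first because it takes one event, but breaks fall between duplicates too readily for me to trust parsimony. The outgroup is no help either, as it may have left before any tandem pair formed.

So I should start with who carries the inversion. Their common ancestor gives my younger limit, and their split from the closest uninverted species gives my older one, though ancestral polymorphism could stretch that.

Then I'll align both ends against the uninverted sequence. An arbitrary copied piece, with spacer DNA and broken genes, would point to staggered breaks. Two whole genes would send me to a gene tree and to close relatives in search of adjacent copies.

Finally, I'll divide corrected neutral divergence by twice the per-lineage rate. Unless both structure and interval support a shared origin, I'll call that a rough maximum, assuming no later gene conversion, and give my colleague the interval.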